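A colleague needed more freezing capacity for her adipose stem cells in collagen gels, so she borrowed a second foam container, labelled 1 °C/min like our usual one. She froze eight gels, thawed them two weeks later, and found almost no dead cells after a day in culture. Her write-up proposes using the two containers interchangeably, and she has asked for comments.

Log the temperature inside a medium-filled dummy vial in each normally loaded container, over about four runs. Look for roughly 30 minutes between −10 and −40 °C. Matching labels can conceal a threefold difference in cooling time, so insulate or replace a container that runs fast, then remeasure. Her stain cannot establish equivalence, because injured cells may take days to die. Before approving the proposal, follow thawed gels to 96 hours beside unfrozen gels from the same batch, checking for late death, stalled growth and weak secretion.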